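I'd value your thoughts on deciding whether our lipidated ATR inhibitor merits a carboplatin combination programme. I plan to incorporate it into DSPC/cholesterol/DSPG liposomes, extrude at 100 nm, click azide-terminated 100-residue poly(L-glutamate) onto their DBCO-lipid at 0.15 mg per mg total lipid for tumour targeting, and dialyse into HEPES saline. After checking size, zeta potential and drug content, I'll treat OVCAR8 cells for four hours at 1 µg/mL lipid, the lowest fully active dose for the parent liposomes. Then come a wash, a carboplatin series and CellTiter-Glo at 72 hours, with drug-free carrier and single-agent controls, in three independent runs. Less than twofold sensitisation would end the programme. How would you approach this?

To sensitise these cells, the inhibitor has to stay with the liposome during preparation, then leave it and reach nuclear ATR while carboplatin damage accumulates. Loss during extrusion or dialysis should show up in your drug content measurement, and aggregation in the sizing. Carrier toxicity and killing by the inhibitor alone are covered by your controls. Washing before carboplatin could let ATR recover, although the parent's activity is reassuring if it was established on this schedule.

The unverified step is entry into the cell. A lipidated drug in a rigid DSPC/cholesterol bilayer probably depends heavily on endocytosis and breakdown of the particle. Will the coated particles even bind as well as the parent? At roughly 15 kDa per chain, efficient coupling gives several hundred chains per liposome, about 7 nm apart. Each is fixed at one end, highly charged and several times longer than that gap, so they should push one another outwards into a hydrated brush. Much like PEG, that could hinder the cell contact the bare surface already makes. A polymer added for targeting may therefore act as a shield, while size, zeta potential and drug content all look acceptable.

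Your dose is only just fully active for the parent, and unbound particles leave at the four-hour wash. A severalfold fall in association could thus end the programme for a good inhibitor. The size of any fall needs measuring in your cells.

I would first compare fluorescently labelled parent liposomes at 1 µg/mL with grafted ones at 1, 3, 10 and 20 µg/mL, correcting the four-hour signal for autofluorescence and particle brightness. Then run the carboplatin test at a non-toxic grafted dose that matches the parent's association, using the parent itself if none does.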